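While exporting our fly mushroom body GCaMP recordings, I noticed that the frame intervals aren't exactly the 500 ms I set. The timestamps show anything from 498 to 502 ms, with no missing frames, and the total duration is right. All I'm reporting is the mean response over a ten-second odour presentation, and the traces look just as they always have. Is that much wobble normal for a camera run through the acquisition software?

Yes, that's normal. A couple of milliseconds either way is typical when software triggers or timestamps frames, because the operating system doesn't handle each one at exactly the same moment. The exposure itself is normally timed by the camera, so brightness is unaffected.

Your ten-second window averages about twenty frames, and with none missing and no accumulated drift, the effect on the mean is negligible. Keep your analysis as it is and report the acquisition rate as 2 Hz.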